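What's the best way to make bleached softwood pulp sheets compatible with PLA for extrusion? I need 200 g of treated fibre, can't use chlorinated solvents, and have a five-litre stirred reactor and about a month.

I would lightly acetylate the fibre, which reduces water uptake, helps it disperse in PLA and is manageable in a month. Try 10 g first, then run three batches of about 75 g, since pulp stirs poorly above 2 to 3% solids.

- Soak the sheets overnight, disintegrate them in water, press, and exchange twice into glacial acetic acid, since water consumes the reagent.
- Suspend each batch in about 3 L of acetic acid and acetic anhydride, equal volumes, and heat at 100 to 110 °C for 2 to 4 hours under a condenser in a hood.
- Aim for roughly 5 to 10% weight gain, adjusting the time from your trial. Confirm the ester band near 1740 cm⁻¹ on washed fibre.
- Cool, drain and wash until neutral, quenching the spent liquor slowly because anhydride can react violently with water after a delay.
- Fluff the fibre, then vacuum dry it overnight at 80 °C and dry the PLA as its supplier specifies. Compound at 20 wt% fibre and 175 to 185 °C.

If strength is your main goal, 3 to 5% maleated PLA with untreated fibre is simpler and may do better, because it bonds across the interface. For a treatment in water, use alkyl ketene dimer emulsion, which mainly helps dispersion.

Extrude an untreated control, and test feeding early, because fluffy pulp bridges in hoppers.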